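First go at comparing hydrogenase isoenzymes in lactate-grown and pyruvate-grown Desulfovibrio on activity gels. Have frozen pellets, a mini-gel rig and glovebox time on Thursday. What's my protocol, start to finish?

I would run native Tris-glycine gels and stain under hydrogen with benzyl viologen and triphenyltetrazolium chloride (TTC), which gives permanent red bands.

- By Wednesday, cast two 7.5% gels with 0.1% Triton X-100 and no SDS. Degas the buffers and leave them in the box overnight with your plasticware and rig. Confirm that you have 100% hydrogen, gas-tight jars with septa and a safely vented gassing station available.
- On Thursday, thaw pellets in the box in about four volumes of 50 mM Tris-HCl, pH 7.5, with DNase. Bead-beat in sealed tubes for four 30-second bursts, cooling between them.
- Add Triton to 1% and keep cold for 30 minutes to release membrane enzymes. Spin at 16,000 g for 15 minutes and measure supernatant protein with a detergent-compatible Bradford assay.
- Add glycerol to 10% and a trace of bromophenol blue, without heating or reductant. Load 20 and 50 µg per sample on both gels, ideally from three cultures per substrate harvested at the same growth phase.
- Run in chilled 25 mM Tris, 192 mM glycine and 0.1% Triton at 100 V for about two hours.
- Cut off a duplicate lane as a hydrogen-free control and seal it in buffer under nitrogen. Seal the rest of that gel in a jar of anoxic 50 mM MOPS, pH 7, flush with 100% hydrogen at the station and preincubate for 30 minutes. Then inject anoxic benzyl viologen to 0.5 mM and TTC to 1 mM into both jars, keeping each under its gas throughout.
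- Photograph through the closed jars at 5, 15, 30 and 60 minutes, continuing for several hours for weak bands, then rinse in water. Stain the second gel with Coomassie to check loading.

Use pure hydrogen from the start, because box gas with 2 to 4% hydrogen may leave some forms invisible even when other bands look strong. Your isoenzymes may not need it, which you can check by staining a matched lane under box gas. If activity sticks in the wells, try 1% dodecyl maltoside and blue native gels.

Do not wash the thawed cells, because freezing releases periplasmic hydrogenases. Check that both media had the same nickel, iron and selenium, which shift isoenzyme expression. Compare each band between substrates, and assign identities by mass spectrometry or mutants, since mobility alone is unreliable.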